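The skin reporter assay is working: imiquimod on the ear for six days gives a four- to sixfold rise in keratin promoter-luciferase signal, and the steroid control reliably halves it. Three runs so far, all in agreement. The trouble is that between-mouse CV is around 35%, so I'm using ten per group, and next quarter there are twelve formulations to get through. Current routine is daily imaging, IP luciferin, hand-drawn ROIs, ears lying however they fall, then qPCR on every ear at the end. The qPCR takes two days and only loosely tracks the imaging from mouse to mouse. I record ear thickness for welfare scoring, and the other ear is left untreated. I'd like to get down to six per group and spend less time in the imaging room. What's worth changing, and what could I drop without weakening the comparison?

I'd fix the ear position, normalize within each mouse, and drop both daily imaging and routine qPCR. Six per group matches your current power if the CV falls to about 27%, which seems realistic. Even at 35%, six should detect a steroid-sized halving in a single comparison, but smaller effects and twelve comparisons need the extra precision.

Position is probably your biggest avoidable error. Lay both ears flat on a black support with a little double-sided tape, same surface up, and use a fixed-size ROI. Image before the day's cream, since residue can alter the light. Give luciferin at 150 mg/kg, or your established dose, at a fixed time on the plateau. Subcutaneous injection avoids occasional IP misses, but needs one new time course.

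Before changing anything, reanalyze your three runs as treated ear over untreated ear, and as fold over baseline if you have it. The ear ratio should cancel luciferin delivery, making it my first choice. Check that the untreated ear stays flat, though, because grooming and systemic absorption can spread both imiquimod and steroid. If it moves, use baseline instead. Analyze log values either way.

Image only at baseline and day six, adding a midpoint if onset matters. Keep ear thickness as a nearly free, independent measure of efficacy. Freeze the ears and run qPCR only on the best formulations and controls. Loose mouse-to-mouse agreement is unsurprising with two noisy measurements, and even the group means may differ, because extra keratinocytes add light but partly cancel in qPCR by adding reference RNA too. How much this matters varies between models, so check epidermal thickness in a few sections before rejecting a hit on qPCR alone.

Run the twelve as three batches of four, each with imiquimod plus vehicle and steroid controls, adding matched vehicles where the bases differ. Balance groups on baseline signal, and compare with vehicle using Dunnett's test with batch in the model. Put any spare mice in the vehicle group, since every comparison uses it. If the first batch's CV stays above 30%, use eight per group, or screen at six and repeat the top few.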